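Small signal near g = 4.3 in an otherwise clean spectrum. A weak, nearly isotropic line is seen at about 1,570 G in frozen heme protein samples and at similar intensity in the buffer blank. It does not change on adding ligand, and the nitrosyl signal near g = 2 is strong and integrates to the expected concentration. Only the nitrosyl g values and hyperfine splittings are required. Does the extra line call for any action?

No action is needed. A weak line at g = 4.3 is the familiar signal of adventitious high-spin ferric iron in a rhombic environment. Its similar intensity in the blank places the source in the buffer, tube or cavity, and the full nitrosyl integral confirms that the heme is accounted for. It lies roughly 1,800 G below the nitrosyl signal, so it cannot affect the g values or splittings.

The existing spectra can be used if the hyperfine structure is resolved. For the best final numbers:

- Sweep about 500 to 600 G around g = 2, with a modulation amplitude of 2 to 3 G to preserve the smaller splittings.
- Use nonsaturating power, confirmed by the signal halving when the power is cut fourfold.
- Record the exact microwave frequency and check the field against a standard such as DPPH.
- Extract the parameters by simulation, for example in EasySpin, since overlapping components make direct readings unreliable.

If the line appears in a published figure, it is enough to label it as adventitious ferric iron also present in the buffer.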